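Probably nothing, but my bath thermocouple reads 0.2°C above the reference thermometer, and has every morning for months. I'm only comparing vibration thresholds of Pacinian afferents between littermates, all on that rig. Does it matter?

It doesn't matter for this comparison. Pacinian responses are temperature sensitive, but 0.2°C is small, within ordinary thermocouple tolerance, and applies equally to all your littermates.

Note the offset in your records, report the corrected temperature, and keep the same setpoint for the rest of the study so that early and late recordings stay comparable. Your morning check is enough to catch it if the offset ever starts to change.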